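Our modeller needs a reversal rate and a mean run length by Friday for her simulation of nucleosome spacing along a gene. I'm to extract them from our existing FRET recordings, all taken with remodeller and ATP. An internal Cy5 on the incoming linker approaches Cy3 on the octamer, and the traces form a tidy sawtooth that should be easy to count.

Counting every tooth as a run and a reversal could build a labelling artefact into her whole simulation. Incoming Cy5 may jam at the core and let DNA slip back. Evidence is slim and labs differ, so I'll test ours against otherwise identical unlabelled nucleosomes on a sliding gel, comparing product signal over total nucleosome signal. Poorer sliding means these teeth supply neither parameter.

Binding alone can also give about half the climb, resetting just as often. I'll record enzyme without ATP and with a non-hydrolysable analogue, and assign only the surplus to the motor.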